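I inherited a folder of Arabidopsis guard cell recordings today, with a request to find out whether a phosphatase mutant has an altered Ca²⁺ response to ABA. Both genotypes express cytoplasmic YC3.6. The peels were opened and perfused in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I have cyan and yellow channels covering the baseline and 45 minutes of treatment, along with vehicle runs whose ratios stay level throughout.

Does anything need repeating before I start? If these were nuclear R-GECO1 recordings, I would question the bath. Its 20 µM CaCl₂ is enough to provoke nuclear transients that pass for ABA responses, and I would want the stomata opened in it but the baseline taken without added calcium.

These are cytoplasmic YC3.6 measurements, though, for which complete opening buffer is an established baseline. I cannot say whether the sensor or the compartment accounts for the difference, but I do not need to settle that. The level vehicle traces show that this bath produces no background in this readout. I have no reason to change it or request new recordings.

I will do the normal analysis. I will subtract image background from each channel, divide yellow by cyan, and express each cell's ratio relative to its pretreatment mean. Then I will set one peak threshold from the ratio noise and calculate peak counts and areas. Finally, I will summarize by plant and compare the ABA response above vehicle between genotypes.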